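A yeast cell can manage with about a tenth of its Pex7, the carrier that ferries certain proteins into compartments called peroxisomes. That surplus lets a transport mutant look healthy under the microscope. Only when the carrier is cut back does delivery visibly fail.

Microbiologists meet the same pattern when they assess Campylobacter's flagella by watching cells clump and settle. Partly impaired cells can keep pace in plain broth, though they fall behind with a dash of detergent, perhaps because they stick less well. An undemanding test hides partial damage.

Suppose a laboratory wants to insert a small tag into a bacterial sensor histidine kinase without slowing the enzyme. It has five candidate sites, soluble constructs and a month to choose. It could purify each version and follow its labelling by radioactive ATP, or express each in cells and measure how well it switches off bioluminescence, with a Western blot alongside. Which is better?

The second route infers a rate from an eventual result, and results can be complete when rates are far below normal. Darkness here is like delivered cargo or settled cells. A harmful insertion could pass, and every later experiment would inherit the slow enzyme. Whether reducing expression would unmask it, as in yeast, is untested.

Take the first route. A kinase stripped of much of its activity can still repress its reporter completely, and neither blotting nor repetition recovers the missing information. Incubate equal amounts of each version with [γ-32P]ATP, including the untagged enzyme and one whose phosphate-accepting histidine is replaced by alanine. Measure label per protein while it is still rising linearly, repeat at least three times, and choose a site that preserves the untagged rate.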